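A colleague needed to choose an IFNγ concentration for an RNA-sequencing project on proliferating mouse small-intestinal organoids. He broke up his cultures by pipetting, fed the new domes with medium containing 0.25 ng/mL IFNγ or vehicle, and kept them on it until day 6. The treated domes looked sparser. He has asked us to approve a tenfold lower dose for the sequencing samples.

Dosing at plating is routine, but it can make a tolerated concentration look toxic. At 0.25 ng/mL, IFNγ impairs establishment of freshly disrupted fragments while sparing those rested for 90 minutes, and vehicle controls cannot cancel that interaction. Cutting the dose now could needlessly weaken the response he wants to sequence.

He should repeat with a day in cytokine-free medium first, keeping immediately dosed and vehicle wells to check his line. Exposure should end after four days, because five can deplete stem cells. He should consider lowering the dose if rested cultures also thin out.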